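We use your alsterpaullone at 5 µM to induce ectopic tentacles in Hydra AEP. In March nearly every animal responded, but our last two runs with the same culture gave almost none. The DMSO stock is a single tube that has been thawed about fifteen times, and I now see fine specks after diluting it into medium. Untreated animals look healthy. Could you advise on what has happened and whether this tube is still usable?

Most likely the alsterpaullone is precipitating, so your animals are getting well under 5 µM. I would retire this tube. DMSO absorbs water with repeated opening, which lowers the compound's solubility, and some degradation is also possible. Poor mixing or cold medium can produce specks even from a good stock.

For the next run:

- Dissolve fresh powder in anhydrous DMSO at 10 to 20 mM, and store single-use aliquots in the dark at −20 °C.
- Warm each aliquot to room temperature before opening, and check that it is clear.
- Add 5 µl of 10 mM stock to 10 ml of room-temperature medium while mixing vigorously, and use it immediately.
- Match March's exposure time, animal density and feeding schedule, and include a 0.05% DMSO control.

To confirm the cause, treat about ten animals each with old and fresh stock. A response only to the fresh stock settles it. If that also forms specks, check the stock concentration and remake the medium. If it stays clear but fails, compare 2.5, 5 and 10 µM, ideally with another lot.

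Brief warming to 37 °C and vortexing may redissolve crystals in the old tube, but the dose would remain uncertain, so use it only for a pilot while awaiting a replacement.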